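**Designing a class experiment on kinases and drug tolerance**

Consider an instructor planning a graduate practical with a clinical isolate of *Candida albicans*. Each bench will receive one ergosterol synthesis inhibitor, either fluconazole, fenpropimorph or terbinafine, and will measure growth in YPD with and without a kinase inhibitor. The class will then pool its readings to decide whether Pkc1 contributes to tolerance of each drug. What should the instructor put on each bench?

Every reading in a combination assay comes from two compounds sharing a well with living cells, so it reflects the particular pairing as well as the intended target. In one clinical isolate in YPD, the selective Pkc1 inhibitor cercosporamide, at 100 µg/mL, increases inhibition by fluconazole and fenpropimorph but not by terbinafine. Staurosporine increases inhibition by all three. In laboratory strains, terbinafine tolerance falls when *PKC1* is deleted and returns when it is restored. Choosing a reagent on selectivity alone could thus teach the class the wrong biology.

First, match inhibitor to drug. Supply cercosporamide to the fluconazole and fenpropimorph benches, and have the remaining benches use 37.5 ng/mL staurosporine with 2 µg/mL terbinafine.

Second, have students prepare four treatments: vehicle, antifungal, inhibitor and the combination. The inhibitor-only treatment lets them tell toxicity from sensitization. They should incubate for 48 hours at 30°C and record optical density at 600 nm.

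Third, check any negative from an unfamiliar pairing, since it is not established how far the disagreement extends to other isolates or drugs. On a single plate, combine the antifungal with vehicle, cercosporamide or staurosporine, at doses where each compound alone spares most growth. Divide each reading by that of its matching antifungal-free control. If just one inhibitor enhances the drug, Pkc1 remains a candidate, though the plate cannot identify which inhibitor misleads. Success at a neighboring bench is no substitute for this check, because it demonstrates activity only with that bench's antifungal.

Finally, address attribution. Staurosporine has many kinase targets, so its effect supports a role for Pkc1 without proving one. Close the practical by having students design the deletion and restoration experiment that would decide the matter in the class isolate.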